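You might think that a drug which raises the DNA inside cells has stimulated their uptake pathway. But when only rare cells take up DNA, an inhibitor could block every one of them and still raise the total, probably by making the other cells leaky.

You might also think that a flat fluorescence trace means an enzyme is doing nothing. Yet a change in its shape can brighten a bound nucleotide just as product release dims it, which probably hides some real steps. In both cases, one number adds up things that behave differently.

Now try this one.

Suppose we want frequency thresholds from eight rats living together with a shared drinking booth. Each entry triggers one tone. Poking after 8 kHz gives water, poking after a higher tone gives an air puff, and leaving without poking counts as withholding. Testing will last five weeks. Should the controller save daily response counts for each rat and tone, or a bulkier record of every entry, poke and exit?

Notice that anything which brings a rat through the door creates a trial. Mix events that depend on the stimulus with events that don't, and the contrast shrinks. Attempts to drink are our rare cells, or our enzyme's change of shape, and passing visits are the other contribution. Here it dilutes without opposing, because it looks like withholding to both tones.

Mice make many very brief visits, probably with no intention of drinking. Counting these inflates false alarms, meaning withholding to the safe tone, lowers the sensitivity index d′, and makes thresholds too high. In rats we should suspect this and look.

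So save the full record. Plot safe-visit durations, preferably from before punishment, and look for a sharp peak of brief, pokeless visits. If there is one, choose a cutoff that covers it, below which almost no visits contain pokes, before calculating d′. Drop everything shorter, whatever the tone or response. But a rat may also leave quickly because it recognised the punished tone, and you would be discarding real avoidance. Compare the fractions excluded for the two tones, and report thresholds both with and without exclusion.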